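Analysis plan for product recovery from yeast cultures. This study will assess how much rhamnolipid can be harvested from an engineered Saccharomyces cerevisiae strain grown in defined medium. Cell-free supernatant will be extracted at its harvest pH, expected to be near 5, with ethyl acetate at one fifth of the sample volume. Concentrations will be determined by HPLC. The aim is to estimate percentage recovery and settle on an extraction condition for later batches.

Rhamnolipid that leaves the water does not necessarily enter the clear solvent. With acidic supernatant from Pseudomonas putida making mainly mono-rhamnolipid, this solvent ratio depletes the water, forms an interphase and leaves roughly a third to three quarters uncollected. Whether yeast supernatant does likewise is unsettled, so we will check.

After reserving starting material, we will extract triplicate aliquots at harvest pH and at pH 3, shaking for 30 minutes at 250 rpm and room temperature before centrifugation. Mass will be calculated as concentration times measured volume for the starting material, water, clear solvent and an acetonitrile extract of the retained interphase. Recovery will be clear-solvent mass divided by starting mass. Incomplete totals will prompt a review of volumes and calibration.

Success at pH 3 is not guaranteed. It minimizes the interphase in P. putida but still loses a third or more. Re-extraction and additional solvent are also unproven, and will be tried if the interphase contains product.

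We will retain harvest pH if it recovers nearly everything, and otherwise select the condition with the higher recovery.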